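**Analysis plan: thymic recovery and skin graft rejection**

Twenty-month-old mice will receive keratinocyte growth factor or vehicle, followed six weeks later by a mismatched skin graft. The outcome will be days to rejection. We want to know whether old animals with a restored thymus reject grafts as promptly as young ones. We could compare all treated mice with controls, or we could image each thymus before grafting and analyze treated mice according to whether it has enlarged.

We will take the second option, because our question concerns a restored organ and treatment does not guarantee one. With inducible β5t-driven Myc, only about a third of aging mice regrow the thymus, even though nonresponders carry similar reporter labeling. Pooling those mice dilutes the responders' benefit. That rate cannot be assumed for growth factor treatment, so we will check for uneven response directly.

**Calibration.** Ungrafted pilot mice from both arms will undergo ultrasound followed by thymic cell counting. Enlargement will provisionally mean a count over 1.5 times the vehicle mean. We will fix a matching volume threshold and record its misclassification rate.

**Enrollment.** The number treated will be at least the responders required divided by the pilot response fraction. Classes will be locked before surgery, since surgical stress can shrink the thymus.

**Comparisons.** Differences between size classes will be reported as associations, because regrowth is not randomly assigned. If almost every treated pilot mouse responds, the treatment arms will suffice. Otherwise, we will estimate rejection times separately for enlarged, unenlarged, aged vehicle and young groups.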